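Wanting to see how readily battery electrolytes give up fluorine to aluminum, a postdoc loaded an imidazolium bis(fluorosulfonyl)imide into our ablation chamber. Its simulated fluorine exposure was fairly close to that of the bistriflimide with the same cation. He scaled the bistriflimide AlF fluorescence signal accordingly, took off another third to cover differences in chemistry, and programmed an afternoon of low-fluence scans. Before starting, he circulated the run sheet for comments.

The weak point is the allowance of one third. Anion chemistry can outweigh exposure altogether. Triflate shares CF₃ groups with bistriflimide and can expose them about equally, yet it produces roughly a tenth as much AlF or less. Tetrafluoroborate exposes far less fluorine and produces about as much as bistriflimide. That knowledge covers only three anions on one instrument, and it supplies no number for his.

He should replace the afternoon's program with a pilot designed to find a signal more than tenfold below the exposure prediction. He should begin at high fluence, around 42 J/cm² at 532 nm, because a weak producer may be unquantifiable at low fluence. Sample and reference should alternate at that setting, with each trace integrated over ablation–probe delay up to a cutoff before AlF returns from the walls.

The ratio of sample to reference integrals, r, then sets the real run. Matching the reference's signal-to-noise takes 1/r times as long under signal shot noise, or 1/r² under dominant background. If the yield is surprisingly low, he should repeat with independently sourced liquid verified by proton and fluorine NMR.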